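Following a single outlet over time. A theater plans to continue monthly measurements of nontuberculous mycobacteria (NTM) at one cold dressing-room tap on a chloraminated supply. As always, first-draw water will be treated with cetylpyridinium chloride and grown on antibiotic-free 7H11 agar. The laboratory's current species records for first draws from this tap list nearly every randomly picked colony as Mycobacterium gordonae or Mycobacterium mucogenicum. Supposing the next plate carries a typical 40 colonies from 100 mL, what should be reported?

Divide the colonies by the volume of original water that reached the plate. Here, 40 ÷ 0.1 L gives 400 colony-forming units per liter.

Calling such a figure NTM requires knowing what the colonies are. In one chloraminated city system, first draws from the cold taps with the highest counts give isolates of which less than a tenth are confirmed as NTM by mass spectrometry. An uncharacterized tap therefore needs its colonies stained and identified, and its count scaled by the NTM fraction if many remain unconfirmed.

The theater already has that information. Both species in its records are NTM, and together they account for nearly all the colonies. The records also concern the same sampling point and the same flush stage, cultured in the same way. It is this match that justifies using the raw count, and a modest colony number alone would not have done so.

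No further staining or adjustment is called for. Report 400 colony-forming units of culturable NTM per liter and add the value to the monthly series.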